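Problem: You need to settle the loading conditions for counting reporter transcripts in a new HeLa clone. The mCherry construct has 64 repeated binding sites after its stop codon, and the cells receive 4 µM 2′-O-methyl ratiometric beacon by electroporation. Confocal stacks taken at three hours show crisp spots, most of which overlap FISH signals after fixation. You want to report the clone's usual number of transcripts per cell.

Possible fault: This much beacon can increase reporter mRNA and protein, depending on the line. Overlap cannot reveal that, because extra transcripts appear in both channels.

Remedy: Load a series spanning 0.05-5 µM, fix at five hours, and plot matched spots divided by FISH spots. In parallel, assay mRNA by quantitative RT-PCR and mCherry by flow cytometry at three and 24 hours, including a no-probe electroporation. Adopt the lowest plateau concentration whose expression matches that control. Try 0.4-0.8 µM first, although that window is not established for shorter arrays like this one.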